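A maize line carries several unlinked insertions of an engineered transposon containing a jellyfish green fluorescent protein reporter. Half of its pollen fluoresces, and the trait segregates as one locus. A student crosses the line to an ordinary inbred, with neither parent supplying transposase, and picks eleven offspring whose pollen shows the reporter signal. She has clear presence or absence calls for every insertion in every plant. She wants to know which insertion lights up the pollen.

Question 1. When can a descendant show a trait without inheriting its original cause?

This happens when new mutations readily mimic the trait and the cross selects them, as with fertility restorers in S-type male-sterile maize. Candidates must then be allowed a few absences.

Question 2. Does that apply here?

It does not. Mutations in maize genes cannot produce a jellyfish protein, and pollen needs no fluorescence to function.

Question 3. How should she filter?

She should require the insertion in all eleven plants, as usual, and count a confirmed absence against a candidate.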